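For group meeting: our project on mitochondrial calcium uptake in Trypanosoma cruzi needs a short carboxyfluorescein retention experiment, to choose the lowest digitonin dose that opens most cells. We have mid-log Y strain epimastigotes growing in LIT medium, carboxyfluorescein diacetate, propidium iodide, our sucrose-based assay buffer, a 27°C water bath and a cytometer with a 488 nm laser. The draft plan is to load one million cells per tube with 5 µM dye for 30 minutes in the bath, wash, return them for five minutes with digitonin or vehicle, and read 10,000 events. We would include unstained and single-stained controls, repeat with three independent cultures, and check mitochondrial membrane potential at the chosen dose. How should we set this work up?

We want loss of green signal to mean that the plasma membrane has opened, but the diacetate also crosses internal membranes and can be cleaved inside organelles. Some carboxyfluorescein may end up in reservosomes, glycosomes or the mitochondrion, which resist digitonin better than the cell surface does. A properly opened cell could then stay partly green, and chasing complete loss would push us toward doses that damage the mitochondrion. We cannot predict the size of that pool, but propidium iodide reaches the nucleus as soon as the plasma membrane opens, whatever the organelles retain.

Dye could also leak or be pumped from intact cells, though over five minutes the vehicle tube should account for that. Serum esterases carried over from LIT might weaken loading, which we would see against the unstained control, and the wash removes most serum before it can bind detergent.

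The digitonin itself partitions into sterol-containing membranes, so its effect depends on the amount per cell as well as the concentration. If our calcium measurements use tens of millions of cells per milliliter, as cuvette assays generally need, a dose chosen on a million cells could leave many closed. The membrane potential check would not necessarily expose this, because unopened cells keep their mitochondria polarized too.

We will keep the loading, controls and three cultures, but run a twofold digitonin series in sucrose buffer at the cell density intended for calcium uptake, diluting just before acquisition and staggering tubes to keep exposure at five minutes. Propidium iodide goes into every titration tube, and its entry will define an opened cell, with green loss as supporting evidence. Our working dose is the lowest that makes about 90 percent of cells positive in each culture and passes the planned potential check, even if some green remains.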